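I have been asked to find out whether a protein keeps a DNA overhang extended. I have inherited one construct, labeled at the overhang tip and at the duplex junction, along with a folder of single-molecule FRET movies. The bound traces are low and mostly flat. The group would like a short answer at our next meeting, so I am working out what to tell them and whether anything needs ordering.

All I can say so far is that the tip was not seen near the junction at this time resolution. It might be approaching the duplex elsewhere. FRET depends so steeply on distance that moving the acceptor a few base pairs, along and around the helix, could reveal much larger excursions. I will order versions with acceptors about four and eight base pairs inside, keep the tip donor, and compare individual traces from all three under identical conditions against their own baselines. They may all stay quiet, but I need that comparison before saying "stably extended."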